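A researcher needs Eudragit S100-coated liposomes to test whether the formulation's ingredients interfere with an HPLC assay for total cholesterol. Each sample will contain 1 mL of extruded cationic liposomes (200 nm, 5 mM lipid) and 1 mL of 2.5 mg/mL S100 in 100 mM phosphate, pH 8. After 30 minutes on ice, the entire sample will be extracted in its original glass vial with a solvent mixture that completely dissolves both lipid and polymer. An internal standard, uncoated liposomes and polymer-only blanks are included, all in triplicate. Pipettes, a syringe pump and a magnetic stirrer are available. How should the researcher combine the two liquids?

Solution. Start with what the samples have to deliver: known amounts of lipid and polymer in an extract, so that cholesterol recovery and any extra peaks can be compared with the controls. The way the liquids meet matters only if its effects survive extraction.

The first candidate is aggregation. At pH 8, S100 is a polyanion, and it can bridge partly coated cationic vesicles into clumps. Order and speed of addition could therefore affect particle size and coating uniformity, which would matter in a release or stability experiment. Here the solvent dissolves both components completely, so clumped and evenly coated vesicles give the same solution.

Next comes loss of material. Flocs could settle or cling to the glass, making an aliquot unrepresentative. However, the whole sample is extracted in its original vial, so each extraction receives 5 micromoles of lipid and 2.5 mg of polymer wherever they have settled. A pump would introduce tubing dead volume, and a stir bar would add a surface that carries material away when removed.

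The last question is whether mixing could change the chemistry. The phosphate ends up at about 50 mM, which should keep the polymer ionized with any ordinary liposome buffer, and any local precipitate would redissolve in the solvent. Thirty minutes on ice near pH 8 should not appreciably degrade cholesterol. If the polymer alters recovery or overlaps a peak, that is the interference being sought, and the uncoated liposomes, polymer blanks and internal standard are there to reveal it.

The researcher should therefore pipette 1 mL of liposomes into the glass vial, add 1 mL of S100 solution in one go, cap it, swirl briefly and put it on ice. It is very unlikely that slower addition or continuous stirring would change the HPLC result, so the pump and stirrer can stay on the shelf.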